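The buffer for T7 RNA polymerase sits at pH 7.5 to 8.0, and newly found RNA-making enzymes are usually tried in it too. Some have a sharp optimum near pH 6.5. They yield little in the screen and may be discarded despite being useful.

A standard buffer also hides an ability of the DNA repair enzyme APE1. Sites that lack a base and carry an attached peptide seem uncuttable, until magnesium is lowered and the mixture made slightly acidic. Nobody knows why. Both assays mistake distance from favourable conditions for inability.

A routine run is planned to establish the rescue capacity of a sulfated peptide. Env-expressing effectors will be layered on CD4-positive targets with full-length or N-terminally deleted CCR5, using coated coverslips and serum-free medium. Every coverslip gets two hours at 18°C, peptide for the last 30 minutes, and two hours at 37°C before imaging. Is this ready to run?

This plan also applies the standard candidate's conditions to an altered one. Full-length CCR5 stands where T7 does, and the deleted receptor risks being written off like the uncut DNA. Expect rescue to read too low, especially with an Env that uses peptide poorly.

Here the order of addition matters too. Engagement of the deleted receptor apparently takes hours and proceeds only with peptide bound, so a late dose wastes the hold. Revise the run as follows.

1. Find each receptor's warmest fusion-free temperature, with peptide present for the deleted form. Expect about 27°C for deleted and 18°C for full-length CCR5.
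2. Add 200 μM peptide when combining the cells.
3. Hold each receptor at its own temperature for two hours.
4. Add saturating gp41 fusion inhibitor to control coverslips just before warming. They should show essentially no dye mixing.
5. Warm to 37°C for two hours without removing peptide, then image.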